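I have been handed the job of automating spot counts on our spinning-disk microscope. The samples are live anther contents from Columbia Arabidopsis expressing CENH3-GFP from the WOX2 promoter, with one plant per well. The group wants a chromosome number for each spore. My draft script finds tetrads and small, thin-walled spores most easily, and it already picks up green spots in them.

Those easy cells would fool my script. They typically contain one green autofluorescent dot, which lasts until the mid-uninucleate stage, while WOX2 labeling starts only in late uninucleate spores. A spinning disk changes neither fact. I will count through whole nuclei only in enlarged, vacuolate spores with one decondensed nucleus, rejecting mitotic doublets. Since other labs have had mixed results, I need to verify that window here. I will image nontransgenic and reporter bud series identically, and accept the stage where the control dot is gone and reporter dots are clear.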